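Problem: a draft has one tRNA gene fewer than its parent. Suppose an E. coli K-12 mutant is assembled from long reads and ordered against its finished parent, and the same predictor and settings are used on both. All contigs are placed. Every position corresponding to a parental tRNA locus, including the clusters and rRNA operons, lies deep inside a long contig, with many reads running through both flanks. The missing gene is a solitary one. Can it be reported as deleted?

A draft's tRNA count includes only genes that reach the sequence being scanned. That matters when contigs end at tandem tRNA clusters and rRNA operons. K-12 drafts built from unpaired 400-base reads with Newbler and ordered with SynMap show only about half the reference's tRNA genes, with nearly all the remainder belonging at such breaks. For those drafts, a low total says little about deletion.

Here, every locus is inside a long contig and is crossed by reads. No gene can have fallen into a break, and none can be on a discarded contig, since all were placed. The matching predictor settings also remove differences between annotation methods. The parent's full count is therefore the right benchmark, and the missing gene should be handled like any other candidate deletion.

1. Align the mutant contig to the parent across the locus. Check that the gene's sequence is really absent, since a substitution or small consensus error can make a predictor overlook a gene that is still there.

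2. Mark the boundaries of the missing stretch, and note whether it takes in any neighbouring gene or promoter.

3. Inspect the raw reads at that position. With a deletion, they pass directly from the left flank to the right, and none carries the gene between those flanks. Matches to similar tRNA genes elsewhere do not count as evidence for this copy.

4. If independent confirmation is wanted, amplify across the site from mutant and parent with flanking primers and sequence the products.

There is no reason to lower the expected count or change sequencing method. If the alignment and reads agree on the junction, report the gene as deleted and give its coordinates in the parent.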